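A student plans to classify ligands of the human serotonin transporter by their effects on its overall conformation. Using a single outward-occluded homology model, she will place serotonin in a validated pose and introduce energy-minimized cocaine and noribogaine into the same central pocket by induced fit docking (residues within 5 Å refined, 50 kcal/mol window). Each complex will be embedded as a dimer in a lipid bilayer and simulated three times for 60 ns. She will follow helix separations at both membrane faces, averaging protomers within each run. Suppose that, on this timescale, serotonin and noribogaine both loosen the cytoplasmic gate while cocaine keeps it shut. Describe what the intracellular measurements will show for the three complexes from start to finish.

I first want to know whether the three complexes really share a starting line. Serotonin is placed in a validated pose, while cocaine and noribogaine go through induced fit, so preparation differs along with the ligand, and that difference need not cancel. The generous energy window could also retain some strained poses. But refinement reaches only residues within 5 Å of the ligand, and the cytoplasmic helix ends lie roughly 15 to 20 Å away. To create an initial offset, docking would have to move those ends by an ångström or more, when they are essentially held fixed. Local strain might propagate later, but most should relax early. Cocaine and noribogaine also share the docking procedure yet are supposed to behave oppositely, so the procedure itself is a poor explanation for the grouping.

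Next I wonder about averaging protomers, since they need not open together. If one widens by, say, 4 Å while its partner stays shut, the mean moves by 2 Å. That could blur a ranking of serotonin against noribogaine, but it preserves the direction of their difference from cocaine. A look at the individual protomers would explain any intermediate steps.

I therefore expect all three sets of intracellular separations to begin at essentially the same closed value, inherited from the outward-occluded model, with perhaps a little shared settling. The cocaine traces will then fluctuate near that value throughout. The serotonin and noribogaine traces will rise away from it, gradually or in steps whose timing varies between runs, and finish higher by something like a few ångströms as a rough estimate. The contrast will be clearest late in the runs. These measurements should group serotonin with noribogaine and separate both from cocaine, without necessarily distinguishing the two gate-loosening ligands or reaching a fully inward-open state.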